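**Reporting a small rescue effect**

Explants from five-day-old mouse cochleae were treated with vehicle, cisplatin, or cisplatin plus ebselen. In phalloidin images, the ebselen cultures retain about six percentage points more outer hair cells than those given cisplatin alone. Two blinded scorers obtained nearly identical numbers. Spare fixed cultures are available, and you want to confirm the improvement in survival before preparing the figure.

Verify that every bundle you count has its own cell body. Cisplatin can remove the body while leaving the bundle and cuticular plate in place. Such remnants can add a few points to apparent survival, which is comparable to your effect. If their frequency differs between treatments, they could create or conceal a rescue. Agreement between scorers does not exclude this, since both see the same remnants.

**Remedy:** Double-label spare cultures from all three groups with phalloidin and anti-myosin VIIa. Take z-stacks over equal, position-matched stretches and examine them slice by slice, because projections can pair a bundle with the wrong body. Exclude unattached bundles from the survivor count. List bodies that lack bundles separately, as they may be alive. Within each region, express the mean intact count as a percentage of the vehicle mean.

**Check:** Compare the fraction of unattached bundles across groups. No standard correction is reliable enough to replace this measurement.

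**If relabeling fails:** Plot bundles remaining relative to vehicle, and state that survival may be somewhat lower.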